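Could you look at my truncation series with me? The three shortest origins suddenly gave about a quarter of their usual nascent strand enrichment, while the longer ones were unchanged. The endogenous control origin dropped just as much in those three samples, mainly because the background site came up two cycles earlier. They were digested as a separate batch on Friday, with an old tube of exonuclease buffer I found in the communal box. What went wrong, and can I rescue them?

The old buffer is the likely culprit, leaving the lambda exonuclease digestion incomplete. Background coming up two cycles earlier means about four times as much contaminating DNA, which accounts for your fourfold drop. Since the endogenous origin fell equally, these samples give no evidence that the truncations lost activity. The enzyme works best near pH 9.4 with magnesium, and an old or misidentified tube may provide neither.

They are probably rescuable if you have material left and haven't yet treated it with RNase or alkali. Clean up each sample, with glycogen as carrier if you precipitate, then heat-denature, chill and rephosphorylate with T4 polynucleotide kinase and fresh ATP. Clean up again and digest overnight at 37°C with fresh buffer and an enzyme stock you trust. Try half first, and take one good long-origin sample through alongside, since an extra round costs some yield. Success means the background returns to about its usual Ct and the control origin recovers its enrichment.

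If that fails, the next suspects are Friday's kinase step, since unphosphorylated ends digest poorly, and tired exonuclease or too much input DNA. To separate these, digest restriction-cut plasmid in the old and fresh buffers and run a gel. Survival only in the old buffer confirms the diagnosis, survival in both implicates the enzyme, and loss in both points to phosphorylation or overloading.

If the RNA primers have already been removed, don't redigest, because you would destroy the nascent strands too. Go back to saved gradient fractions or fresh cells, and include a longer construct in that batch. Normalising Friday's values to the endogenous origin gives a provisional comparison, but I wouldn't publish it, as the extra background can make a weak origin look more active than it is.

Afterwards, discard the communal tube and freeze your own single-use aliquots.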